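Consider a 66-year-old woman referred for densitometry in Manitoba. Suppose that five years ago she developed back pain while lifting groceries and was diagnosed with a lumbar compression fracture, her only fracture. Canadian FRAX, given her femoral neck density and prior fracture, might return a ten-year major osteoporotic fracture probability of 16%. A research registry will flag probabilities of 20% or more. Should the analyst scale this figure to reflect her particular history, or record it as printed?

The analyst should scale it. In Manitoba referral patients aged 40 or older, major osteoporotic fracture incidence after an old clinical vertebral fracture is about 30% higher than FRAX predicts. Entering bone density and prior fracture does not remove the gap, probably because the fracture question takes no account of site or number.

Provided that no fracture has occurred within two years, multiply the major osteoporotic probability by 1.3. Here, 16% becomes about 21%, which crosses a threshold that the printed score would miss. Guidelines would often regard her as high risk from the vertebral fracture alone, but the registry still needs an accurate probability.

The same factor applies after two or more clinically diagnosed, low-trauma fractures, not counting the skull, cervical spine, hands, ankles or feet. Only that multiple history also calls for multiplying hip probability by 1.7, and hip fracture itself takes no multiplier. Outside Manitoba, check calibration by fracture history before adopting these factors.

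For this woman, leave the hip probability alone, record 21% for major osteoporotic fracture, and flag her.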